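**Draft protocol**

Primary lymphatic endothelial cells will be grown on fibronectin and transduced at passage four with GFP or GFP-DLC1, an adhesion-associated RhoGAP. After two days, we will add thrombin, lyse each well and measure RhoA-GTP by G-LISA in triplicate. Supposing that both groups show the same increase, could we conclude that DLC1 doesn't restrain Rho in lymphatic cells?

**Comments**

Each well yields one value for all parts of the cell, while the protein being tested is concentrated in a few. Averaging over parts that don't change makes a strong, confined effect look slight or absent. Psychologists meet this when a demonstration is hidden before people choose for themselves: a minority, for unknown reasons, copy even its failures, and the group mean resembles mild general forgetting.

Rho at the cell's underside could be your minority, so equal readings might lead you to dismiss a real inhibitor. In primary endothelium, DLC1 can stop thrombin activating basal Rho although pull-downs show no loss of total RhoA-GTP. G-LISA probably shares that weakness. For lymphatic cells this remains a suspicion, which you can test directly:

1. Coexpress dT-2xrGBD, a relocation sensor for endogenous active Rho, with GFP, DLC1 or catalytically dead DLC1.
2. Image the basal membrane by total internal reflection fluorescence (TIRF), every 10 seconds, for 3 minutes before thrombin and 12 after.
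3. Divide background-subtracted footprint intensity by its prestimulus mean, and compare at 2 minutes in three or more experiments.
4. Report local inhibition if only the wild-type trace stays flat while bulk activation persists.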